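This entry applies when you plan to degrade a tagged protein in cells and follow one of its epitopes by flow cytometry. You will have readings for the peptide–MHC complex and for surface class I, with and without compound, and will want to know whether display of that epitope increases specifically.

1. Subtract antigen-free cells' staining from the epitope signal to remove background, then compare degrader directly with vehicle.
2. Record the presenting allotype's total separately. Degrading one antigen can raise it, as happens with H-2Kb in BMC-2 macrophages, so dividing by it can understate induction and demanding that it stay flat can reject real responses.
3. Test antigen-free cells, untagged antigen and a non-presenting allotype, because these reveal broader or tag-independent effects.
4. Accept an epitope increase as specific when those three controls are unchanged.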